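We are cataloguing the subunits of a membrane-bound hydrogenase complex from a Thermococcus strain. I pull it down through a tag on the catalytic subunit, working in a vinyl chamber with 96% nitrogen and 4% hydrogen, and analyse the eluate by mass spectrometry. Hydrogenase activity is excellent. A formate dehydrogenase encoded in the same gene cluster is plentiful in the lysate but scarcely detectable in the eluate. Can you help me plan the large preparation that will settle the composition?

Your chamber gas contains the enzyme's substrate, which can reduce the complex during purification. E. coli formate hydrogenlyase stays active under hydrogen yet sheds its formate dehydrogenase, while air preserves some binding. Whether yours behaves similarly is unknown, so test before scaling up.

Split one cell batch and purify half in the chamber and half in air, matching lysis and buffers. Compare the ratio of formate dehydrogenase to tagged subunit, and check co-elution by gel filtration. Scale up whichever retains more, even if its activity is poor. Label any aerobic result as air-exposed, since cofactors may be damaged.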